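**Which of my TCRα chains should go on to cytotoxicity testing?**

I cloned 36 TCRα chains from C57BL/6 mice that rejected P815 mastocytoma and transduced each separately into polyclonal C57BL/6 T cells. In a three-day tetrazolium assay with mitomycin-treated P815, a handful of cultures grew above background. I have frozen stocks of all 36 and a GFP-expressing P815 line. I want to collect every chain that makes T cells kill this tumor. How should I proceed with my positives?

**Best answer**

T cells can kill a tumor without measurably proliferating against it, so your positives may include only about half of your killers. Splenocytes carrying the tumor's MHC can reveal others, possibly because they offer better costimulation or more peptides. Thaw the whole panel and screen against both stimulators.

1. Take DBA/2 splenocytes, which share H-2d with P815, and C57BL/6 splenocytes as the control. Treat with 25 µg/mL mitomycin C for 45 minutes at 37°C and wash three times. Plate 300,000 with 100,000 responders in round-bottom wells.
2. In parallel, treat P815 and syngeneic EL4 with 50 µg/mL for 60 minutes and wash. Plate 50,000 with 100,000 responders in flat-bottom wells. Include responders alone.
3. Culture triplicates in 200 µL for 72 hours, read with tetrazolium, and repeat independently.
4. Score each assay separately by ANOVA with Tukey's correction. A chain passes if its allogeneic response significantly exceeds both its own backgrounds and the allogeneic responses of untransduced and vector-only cells.
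5. **Advance every chain that passes either assay.** Some may respond only to tumor, and demanding two passes would lose even more than your present screen does.
6. Mix each candidate's T cells with untreated fluorescent P815 at 2:1 for 24 hours, with fluorescent EL4 in separate wells. Stain with propidium iodide and divide dead fluorescent targets by all fluorescent targets. Keep chains that kill significantly more P815 than control T cells do while sparing EL4.

The last step decides, because splenocytes may display antigens that P815 lacks. Conversely, they cannot reveal reactivity to a tumor-specific antigen unless you supply it.

The estimate of half rests on thin evidence, and the gap may shrink with costimulatory tumors or more sensitive readouts. Tabulate both proliferation results against killing, and count the splenocyte-only killers to see your own loss. Also test some double negatives for killing before discarding them.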